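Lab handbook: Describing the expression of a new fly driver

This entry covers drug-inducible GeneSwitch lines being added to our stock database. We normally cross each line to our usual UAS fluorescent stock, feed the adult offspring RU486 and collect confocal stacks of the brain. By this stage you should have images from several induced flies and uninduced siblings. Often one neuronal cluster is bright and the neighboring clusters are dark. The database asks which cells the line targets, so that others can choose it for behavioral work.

Before entering a line as specific, complete the checks below, giving priority to steps 2 and 3. An image reflects both the driver and the reporter. A cluster that displays our reporter poorly will be dark in every fly, yet may still express someone's effector.

1. Survey the driver with a nuclear UAS reporter known to work broadly, across several induction ages and durations. Nuclei are easy to count, and this gives you an independent map of the cells captured.
2. Test our usual reporter where the dark cluster should be strongly labeled. Use the best condition from step 1, or an established driver for those neurons. If the cluster remains dark, this reporter cannot be used to exclude it.
3. Repeat the original induction with a different reporter inserted at another site. Keep the driver, RU486 dose, age and feeding time fixed, so that a changed pattern points to the reporter.
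4. Count each cell type under each reporter. Record density (labeled cells divided by the size of the region sampled) and composition (cells of that type divided by all labeled cells). A tiny cluster can be heavily labeled while contributing little to the total.
5. Accept patterns on which the reporters agree, since restricted expression can be real. If only one reveals a tract, accept it when you can follow it to labeled cell bodies, and record a likely detection failure for the other. Look for labeled local neurons at the destination, because their branches can pass for incoming fibers.
6. Name the reporters in the entry. If you used just one unvalidated stock, add that other cells may also be targeted, so that nobody assumes they were ruled out.

We have no general factor for converting counts between reporters, and each may miss something. The additional crosses are less urgent when the stock is already proven in the cluster you want to exclude.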